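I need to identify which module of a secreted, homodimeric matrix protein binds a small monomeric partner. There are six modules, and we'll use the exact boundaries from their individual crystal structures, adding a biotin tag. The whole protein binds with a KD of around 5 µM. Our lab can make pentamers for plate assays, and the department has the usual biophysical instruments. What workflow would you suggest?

Most people would worry about cutting through a fold, but boundaries taken from individually solved modules make that unlikely. You are, however, removing each module from a two-chain molecule, and then relying on negatives to narrow the search. A well-folded piece can carry the binding surface and still be invisible to a given method. It may need its twin alongside, which a clustering tag needn't provide, or its complex may be rinsed away before it is read.

For you, the danger would be using pentamer plates as a first filter. Six blanks would suggest that the partner bridges modules, and send you into protein engineering that might be unnecessary.

My reason for caution comes from the cell surface, where an isolated domain of a homodimeric receptor can be negative as both bait and prey, yet match the intact protein's affinity fairly closely by surface plasmon resonance (SPR). The evidence is slight and the mechanism unproven, so for a matrix protein treat it as something to check.

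Make SPR the test that every module gets. On streptavidin, capture roughly 150 response units of tag-only reference and equimolar amounts of each module and the whole protein. Gel-filter the partner immediately before use, because aggregates exaggerate affinity, and inject 0.5 to 50 µM at 20 µl/min. Fit the reference-subtracted plateaus and look for saturation with a KD close to the whole protein's. Repeat negatives on a denser surface with a matched reference. Adjacent pairs and forced dimers should wait until all six have failed on the chip.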